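A cell biologist might assume that growth medium stops mattering once it's washed away. Yet cells reared in high glucose show hardly any cross-linked p53 protein even when peroxide is given in plain buffer, probably because they remain well fuelled to undo the links.

Rat visceral fat also keeps its past. Collected from fed animals in the middle of the light period, it responds to angiotensin II in culture, whereas fat from fasted donors doesn't, probably for lack of a signalling protein. Neither assay cancels what came before.

**Exercise**

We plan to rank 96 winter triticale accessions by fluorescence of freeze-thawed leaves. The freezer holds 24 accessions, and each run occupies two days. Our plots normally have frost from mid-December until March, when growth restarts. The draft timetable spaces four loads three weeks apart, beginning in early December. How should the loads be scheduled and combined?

**Solution**

The timetable gives each group a different past, and any lingering effects will be mistaken for differences between the groups' members. Weeks in the field correspond to the glucose supply or the donor's feeding, and freezing to the laboratory treatment. A combined list would confuse genotype with date, and selections from the early loads would be especially unreliable.

Merely bunching the loads in December won't do. Triticale leaves predict survival better after prolonged natural frost, possibly because their membranes need that experience. Run all four back to back in February, assigning accessions at random and picking about ten undamaged leaves of each just before its load. Before combining results, check within each run that accession means for reaction-center density, trapping and electron transport correlate negatively with dissipation, typically at −0.4 to −0.8. Keep spare days before spring growth to resample any load with positive or mixed signs.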